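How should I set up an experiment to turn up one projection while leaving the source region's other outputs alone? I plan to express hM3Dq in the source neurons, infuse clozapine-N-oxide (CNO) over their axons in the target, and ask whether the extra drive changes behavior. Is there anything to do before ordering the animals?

**Best answer:** First confirm that you get extra drive. CNO at hM3Dq-expressing terminals can suppress transmission. In rat slices, evoked currents at ventromedial prefrontal inputs to the basolateral amygdala drop by about a third. Results differ between labs, so test your own synapse.

Record evoked currents before and during CNO, interleaving hM3Dq and receptor-free slices on identical schedules. Order the cohort only if currents rise in the hM3Dq slices alone. If they fall or stay flat, try optogenetic terminal stimulation, and validate that too.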